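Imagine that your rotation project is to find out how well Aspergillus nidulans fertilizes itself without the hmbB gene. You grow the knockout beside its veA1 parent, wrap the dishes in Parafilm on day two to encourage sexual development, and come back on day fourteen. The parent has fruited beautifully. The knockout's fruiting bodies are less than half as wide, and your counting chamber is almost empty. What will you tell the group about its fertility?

You might want to wrap more tightly, but cutting off more air doesn't always help. This knockout stays nearly barren when sealed, and also on ordinary unwrapped plates. It apparently wants something in between. So give it 40–45 mL of agar in a 9 cm dish, and never seal the lid. Then look along the colony's rim, where a few full-sized cleistothecia develop. Allow four to six weeks for plentiful spores, remembering that viability dwindles to practically nothing by week six. The oxygen explanation rests on slim evidence, so try all three setups side by side.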